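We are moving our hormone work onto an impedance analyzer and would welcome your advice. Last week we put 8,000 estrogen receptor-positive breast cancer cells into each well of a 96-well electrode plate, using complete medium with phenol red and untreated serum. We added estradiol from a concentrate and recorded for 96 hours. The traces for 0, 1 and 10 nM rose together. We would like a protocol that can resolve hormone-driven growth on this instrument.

Plan to pause the recording once a day for a complete medium exchange. Breast cancer cells condition their surroundings in a way that suppresses estradiol-driven growth, so matching traces do not show that the receptor was already full. Further additions of hormone or medium cannot clear what has accumulated.

Begin with roughly 1,000 cells in 100 µL. After overnight attachment, aspirate nearly every drop from a few wells at a time, avoiding the electrodes. Refill at once with 100 µL of warm, fresh medium already containing 1 nM estradiol or equivalent solvent. Renew both groups this way every 24 hours.

Exchanges disturb impedance, so use the readings taken just before each one. Subtract the cell-free background from both groups, then divide treated by vehicle. Controls may climb more slowly, so check under a microscope that you are not removing cells.

The supporting work is limited and largely used MTT. Try two densities with and without exchanges, compare midpoint and final responses, and count cells before trusting the traces. Keep a setup that holds its response without reaching confluence.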